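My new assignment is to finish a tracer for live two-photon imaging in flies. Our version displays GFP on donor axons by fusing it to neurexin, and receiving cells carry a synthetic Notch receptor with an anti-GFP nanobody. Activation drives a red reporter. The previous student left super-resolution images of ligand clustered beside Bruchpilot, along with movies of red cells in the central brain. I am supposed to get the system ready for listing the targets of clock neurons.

Changing the binding pair and the microscope does not change what triggers the receptor, which is contact with ligand. Neurexin-targeted ligand can concentrate at active zones and still label unconnected neurons, most likely because some remains elsewhere on the axon. Sharper pictures will not settle this. A syndecan fusion can be visible along axons and nevertheless trace selectively.

I need a place where a wrong answer is recognizable, so I will begin in the antennal lobe.

First, I will build two alternatives. One carries extracellular GFP after the transmembrane segment of neuronal synaptobrevin, and the other carries it at syndecan's amino terminus. The receptor gets neuroligin's intracellular domain for postsynaptic targeting.

Second, I will express each of the three ligands in a single olfactory receptor neuron class. The receptor goes in projection neurons of many glomeruli, which keeps local interneurons from hiding dendrites, and the red reporter must be membrane-bound.

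Third comes the decision. I will count red uniglomerular neurons with dendrites outside the donor glomerulus and discard any ligand that gives more than driverless flies do. Multiglomerular neurons get their own column.

Fourth, I will check whether the expected number of true partners appears, staining for tagged receptor before interpreting gaps.

Fifth, I will compare one ligand copy with two, repeating the non-partner count at each dose.

Finally, I will take the surviving ligands to the clock neurons and record the fraction of hemispheres showing each target. Syndecan may collect in cell bodies there, reveal fewer targets and label the donors themselves, so I will watch for that.

Labs have had mixed outcomes, and success with CD19 does not validate my GFP versions. I will also check known non-partners in the clock circuit, and keep new targets provisional until electron microscopy or paired recordings support them.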